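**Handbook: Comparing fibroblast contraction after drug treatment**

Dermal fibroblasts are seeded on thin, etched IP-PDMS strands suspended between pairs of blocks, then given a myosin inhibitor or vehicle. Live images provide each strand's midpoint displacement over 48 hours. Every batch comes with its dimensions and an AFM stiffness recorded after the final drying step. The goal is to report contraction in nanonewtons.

1. Measure lateral midspan stiffness, k, in medium, because immersion itself can soften strands about sixfold. Expect little subsequent drift from heating or two days' incubation.
2. Multiply k by live displacement to obtain force, checking linearity over that range.
3. Never replace or scale k using tension-free models, because wet strands can exceed their predictions three- to eightfold.
4. If only the batch value exists, divide it by six and flag the forces as provisional. That divisor comes from one design, so verify it on a submerged spare.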